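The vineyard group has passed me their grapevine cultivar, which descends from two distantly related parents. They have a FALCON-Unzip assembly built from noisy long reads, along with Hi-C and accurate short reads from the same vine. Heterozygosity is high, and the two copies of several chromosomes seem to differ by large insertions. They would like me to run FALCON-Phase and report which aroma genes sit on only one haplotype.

Those genes would lie in sequence with no counterpart on the primary. By default, FALCON-Phase keeps only a haplotig's aligned span, so a unique end is discarded during mincing. Chaining alignments cannot reach past the outermost match. I could lose tens of megabases without any warning.

I will start with a Merqury baseline from the short reads. Missing k-mers at half the homozygous depth represent missing heterozygous sequence. If there are already many, I can assemble the reads carrying them with SPAdes and add contigs of at least 500 bp and 10× coverage, accepting more fragments and duplicates.

Next I will run purge_dups with cutoffs from my own depth histogram, purge the resulting haplotigs again, and rename them after their primaries. I will record total length and completeness.

The decisive change is in the script that converts alignment coordinates into placements. **Every placed haplotig must be reported with a start of zero and an end equal to its full length.** The alignment still sets its location on the primary. I can skip this only if my version loses little on this vine.

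After rerunning placement and mincing, I will compare minced length with the combined input, counting unplaced haplotigs separately. Then I will map the Hi-C reads, phase, and emit both formats. Pseudohaplotypes suit scaffolding and annotation, but they copy primary sequence wherever a haplotig is lacking, so hemizygous genes would look homozygous. My differences must come from unzip-style haplotigs aligned to the phased primary.

Finally, I will repeat Merqury on both phases together, expecting the missing heterozygous peak to barely grow, and check duplicated k-mers and BUSCO genes within each phase. Each apparent absence needs read depth and breakpoint-spanning reads behind it, since fragmented contigs also mimic loss. Support for the edit is limited, and keeping an end does not prove it is correctly positioned or phased.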